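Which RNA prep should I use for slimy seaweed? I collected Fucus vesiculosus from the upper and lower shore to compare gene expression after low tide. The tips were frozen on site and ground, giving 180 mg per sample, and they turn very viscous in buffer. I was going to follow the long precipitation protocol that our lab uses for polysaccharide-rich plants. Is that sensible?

Yes, go ahead with CTAB and lithium chloride. That choice backfires in agar-producing red seaweeds, where lengthy handling loses RNA and quick guanidine lysis with a silica column recovers roughly four or more times as much. Your Fucus, however, is a brown seaweed. Browns are rich in phenolics and alginate, which tend to defeat columns, so this is where CTAB earns its extra time. Lyse in CTAB buffer, extract with chloroform without phenol, and precipitate with lithium chloride. Check yield and integrity on three portions of one powder before processing the rest.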